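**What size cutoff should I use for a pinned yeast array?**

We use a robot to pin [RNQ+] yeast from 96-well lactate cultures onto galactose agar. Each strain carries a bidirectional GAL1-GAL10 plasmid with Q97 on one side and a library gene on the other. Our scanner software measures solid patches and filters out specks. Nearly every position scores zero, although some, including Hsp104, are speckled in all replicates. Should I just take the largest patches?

That ranking could discard real suppressors as zeros. Your plasmid starts both genes together, and Q97 can aggregate before protection develops. Turn off the filter and count specks against empty vector, since recurring ones may mark suppressor-driven loss of Rnq1 seeds.

Then grow a copy of the array overnight in selective 2% galactose, match densities and pin again. Score reproducible, even growth beyond identically treated vector. Evidence for this preculture comes from few genes, so first check on your robot that Hsp104 fills its patch while vector stays inhibited.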